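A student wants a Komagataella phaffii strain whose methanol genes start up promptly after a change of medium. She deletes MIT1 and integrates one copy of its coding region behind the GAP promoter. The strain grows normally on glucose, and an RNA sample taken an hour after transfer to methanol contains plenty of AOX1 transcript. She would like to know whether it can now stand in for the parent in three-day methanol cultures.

Start from how the cell comes to hold a given amount of Mit1. As a simple model, let A be activator concentration, n the copy number, s the synthesis rate per copy, and k the rate constant for degradation plus dilution:

dA/dt = ns − kA, so A approaches ns/k.

On methanol, s rises sharply for the native gene, whereas it can fall for GAP. The engineered cell starts with activator already made but heads toward a lower level. It can therefore lead at one hour and trail afterward.

Less Mit1 means less alcohol oxidase, which makes formaldehyde, and less dihydroxyacetone synthase (DAS), which consumes it. Expect one copy to give slow methanol growth and delayed clearance. Raising n can restore growth, but multiplying s cannot give it the native dependence on methanol concentration. The procedure follows from this.

1. Vary n. Build one, two, and possibly three verified copies, plus a deletion complemented under the native promoter.
2. Compare against the induced control. Measure MIT1, AOX1, DAS, and FLD1 transcripts before transfer and hourly for four hours. Normalize to ACT1, calibrating every strain to the glucose-grown control.
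3. Test regulation separately after two to three hours in 0, 0.01, 0.1, and 1% methanol. Native AOX1 and DAS expression peaks near 0.1%.
4. Follow growth for several days, setting later sampling times from a pilot.
5. Track formaldehyde alongside growth. Mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards, diluting as needed. A brief peak is normal, but persistence suggests imbalance.
6. Take the smallest n that matches control growth and clearance, since excess may also disturb expression. Keep the native promoter if the concentration response matters.

The model gives only a direction. Evidence is limited to a few batch-grown strains, so the required n must be measured.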